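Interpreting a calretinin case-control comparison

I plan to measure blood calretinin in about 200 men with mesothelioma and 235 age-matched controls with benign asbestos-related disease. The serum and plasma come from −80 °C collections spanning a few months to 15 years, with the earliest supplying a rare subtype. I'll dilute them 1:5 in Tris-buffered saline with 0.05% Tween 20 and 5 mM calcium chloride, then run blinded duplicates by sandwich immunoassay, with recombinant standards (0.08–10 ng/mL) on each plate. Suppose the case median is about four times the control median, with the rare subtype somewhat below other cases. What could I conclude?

I first wonder about storage, since fresh standards cannot correct for ageing samples. To create a fourfold difference, controls would have to be systematically older and have lost about three quarters of their reactivity, or cases would have to have gained it. That seems unlikely for a small soluble protein at −80 °C, and the oldest samples are cases, so decay would tend to narrow the gap. A modest loss could matter for the rare subtype, however, because subtype and storage age coincide.

I also ask whether serum and plasma read alike, since calretinin's antibody recognition can depend on calcium. After dilution, any EDTA would be roughly 1 mM against about 4 mM added calcium, leaving an ample excess. Residual matrix differences should be far below fourfold.

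I would conclude that circulating calretinin is substantially higher in mesothelioma than in benign asbestos-related disease, although medians alone do not establish diagnostic accuracy. The subtype's somewhat lower level is plausible biologically but remains tentative, and I would check it against other cases of similar storage age and sample type.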